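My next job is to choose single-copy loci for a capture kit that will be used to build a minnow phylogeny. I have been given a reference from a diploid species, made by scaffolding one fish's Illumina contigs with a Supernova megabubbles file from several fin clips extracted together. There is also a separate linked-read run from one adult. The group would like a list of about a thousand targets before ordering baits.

Filtering this reference for unique genes could discard most good targets. Its guide contains both haplotypes, which scaffolding can import even into clean contigs, so I expect many or most complete BUSCOs to look duplicated falsely.

I will export the lone adult as pseudohap2 and take one file. Since extra alleles may linger there, I will check BUSCO duplication, half-depth stretches and length against that fish's k-mer estimate, running Purge Haplotigs and rechecking if warranted. Then I will rescaffold the original contigs, confirm that duplication stays low, and pick loci.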